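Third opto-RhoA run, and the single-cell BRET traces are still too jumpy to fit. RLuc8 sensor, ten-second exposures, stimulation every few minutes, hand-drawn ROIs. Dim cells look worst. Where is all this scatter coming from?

Most likely you have too few photons, since dim cells are worst and dividing by a weak donor signal magnifies noise. Using your existing data, plot each cell's baseline ratio CV against background-subtracted donor counts on log axes. A slope near -0.5 suggests shot noise, while one near -1 suggests camera or background noise.

- If counts are limiting, use 4×4 hardware binning, your highest-NA objective and fresh substrate. Sum each channel over the ROI before dividing, and apply one brightness cutoff to all conditions.
- If cells jump together, suspect background. Subtract a nearby empty region from each channel in every frame. If that region spikes after stimulation, leave a longer gap before exposing.
- If bright cells also jump after pulses, RhoA contraction is probably moving them within your fixed ROIs. Segment each frame on the summed channels and use that mask for both.

Before repeating the experiment, align each cell's responses to the pulses and average them, provided they recover fully and stay similar in size. Four repeats should halve the random noise. Fit without smoothing, which distorts kinetics.

For run four, record an unstimulated dish to establish your noise floor, and try 20-second exposures if the response is slow enough. If that still fails, fit a shared rate across cells or switch to a brighter NanoLuc donor.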